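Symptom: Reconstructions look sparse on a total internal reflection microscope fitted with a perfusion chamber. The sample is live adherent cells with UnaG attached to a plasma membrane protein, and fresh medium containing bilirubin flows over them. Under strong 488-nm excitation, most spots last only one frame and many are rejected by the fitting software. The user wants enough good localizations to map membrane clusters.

The usual response is to keep perfusing aerated medium to support cells and blinking, but oxygen extinguishes UnaG roughly fivefold faster and promotes light damage.

Instead, stop the flow and fill generously with phenol-red-free, high-glucose DMEM (2% w/v glucose, 75 mM HEPES, pH 8), freshly supplemented with glucose oxidase at 560 µg/mL, catalase at 400 µg/mL and bilirubin at 0.3–1 µM. Molecules still cycle, each event delivers more photons, and cells gain protection.

Survival for hours after 15 minutes at 300 W/cm² is supported only for epi-illuminated Cos7 cells, so monitor movement and viability on your instrument.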